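A flask meant to yield a phosphate-linked sugar can instead accumulate a sugar–pyridinium salt. The pyridine comes from the solvent, which is so abundant that it displaces the activated phosphorus group from reactive sugars. Bulkier lutidine hinders this attack. In general, a component chosen for a supporting job brings all its other chemistry along, magnified by its concentration.

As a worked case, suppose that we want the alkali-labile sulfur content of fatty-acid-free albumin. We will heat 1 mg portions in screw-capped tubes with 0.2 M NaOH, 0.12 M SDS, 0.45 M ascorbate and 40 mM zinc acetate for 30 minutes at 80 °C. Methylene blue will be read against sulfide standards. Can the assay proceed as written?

Albumin corresponds to the sugar, and ascorbate, outnumbering it thousands of times, to the pyridine. We should therefore ask whether this intended reductant costs us product. In NaOH at 80 °C it does, severely, and the sulfur content would be understated. The resemblance stops short of mechanism, because no responsible side reaction has been established.

The remedy also differs. The chemist must find another solvent, whereas sulfide release needs no reductant at all. Delete the ascorbate, and prefer trisodium phosphate to the more erratic NaOH. Combine 50 µL of protein with 100 µL of 0.4 M trisodium phosphate, 50 µL of 0.5 M SDS and 15 µL of 10% zinc acetate. Cap the tubes, raise the temperature to 95 °C and extend the heating to 45 minutes.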